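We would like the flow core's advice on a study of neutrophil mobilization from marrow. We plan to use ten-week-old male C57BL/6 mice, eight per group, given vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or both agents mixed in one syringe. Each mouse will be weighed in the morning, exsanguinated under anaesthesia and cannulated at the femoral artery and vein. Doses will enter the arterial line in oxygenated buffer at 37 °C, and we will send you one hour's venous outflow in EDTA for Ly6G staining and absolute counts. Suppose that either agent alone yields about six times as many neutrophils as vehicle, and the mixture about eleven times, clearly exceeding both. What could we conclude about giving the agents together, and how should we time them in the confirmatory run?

My first reading is that the agents add together. Taking vehicle as 1, each contributes 6 − 1 = 5, so simple addition predicts 1 + 5 + 5 = 11, exactly the supposed result. That gives me no reason to claim synergy.

Could those counts arise without marrow release? In an intact mouse I would worry about demargination from lung or spleen, or slower clearance from blood. Here the animal is exsanguinated and the limb is perfused with buffer, with the outflow collected, so those explanations largely disappear. Residual blood should also appear in the vehicle group. Some cells could detach from limb vessels, but marrow is much the largest reservoir available. Absolute Ly6G counts also exclude a mere shift in proportions.

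Next I wonder whether the mixture's advantage proves separate mechanisms. Blocking CXCR4 retention while stimulating CXCR2 makes that plausible, but if neither dose is maximal, more of either agent might do as well. Whole-body doses delivered into one limb may well be saturating, although that is untested. I would therefore limit the claim to these doses in this preparation.

Could simultaneous delivery be hiding something? After systemic injection, CXCR2 agonists act within minutes while AMD3100 peaks later, which tempts me to stagger them. But that matters most when a single blood sample can miss one peak. Arterial delivery removes the absorption delay, and collecting the entire hour captures both early and late release. A limited marrow reserve could cap the combined response, so I cannot exclude synergy, but nothing here identifies a better schedule. Serious inactivation in the shared syringe also seems unlikely, because the mixture clearly beats either agent.

I would conclude that giving both mobilizes more neutrophils than either alone at these doses, by an approximately additive amount. For the confirmatory run, I would again give them together in one syringe and collect for the same hour. I am fairly confident the mixture will win again, though less sure of exact additivity with eight mice per group.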